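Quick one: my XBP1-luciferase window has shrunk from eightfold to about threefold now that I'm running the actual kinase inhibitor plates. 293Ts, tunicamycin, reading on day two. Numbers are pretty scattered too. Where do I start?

Start with the raw counts from your DMSO controls, with and without tunicamycin, laid out by plate position and dosing order. With both a smaller window and more scatter, my best bet is cell handling during scale-up. 293Ts settle in reservoirs, detach during additions and get stressed when overgrown, which raises the baseline. Transfect one bulk batch, then replate from a frequently mixed suspension at about 10,000 to 15,000 cells per well in poly-D-lysine-coated 96-well plates. Avoid medium changes and fill the outer wells with PBS.

If the induced signal has fallen instead, suspect the extra DMSO that comes with the compounds. Match it in every well, ideally at 0.2% or less and no more than 0.5%. Next comes toxicity from long tunicamycin exposure, especially with inhibitors on top. Look for rounded cells, and try reading 6 to 8 hours after induction. If the cells look healthy but respond weakly, make fresh tunicamycin. A drift that follows reading order points to detection, so bring plates and reagent to room temperature and keep the delay before reading constant.

One control plate should separate these. Compare your original and current DMSO levels across 0, 1, 2.5 and 5 µg/mL tunicamycin, old and fresh, with additions staggered to give 8 hours or your usual exposure. Handle it like a screening plate. If even your original conditions give threefold, handling or the cells are responsible, so test for mycoplasma and thaw an earlier passage. A stable reporter line is the fallback for persistent scatter.

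If the controls still give eightfold and only compound wells are down, the assay is fine and you're seeing toxicity, luciferase inhibition or real activity, since some kinase inhibitors bind IRE1. Counterscreen with a constitutive version of the same luciferase, and confirm hits by endogenous XBP1 splicing.

Before using more compound, aim for a Z′ of about 0.5 or better, with at least eight wells of each control per plate.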